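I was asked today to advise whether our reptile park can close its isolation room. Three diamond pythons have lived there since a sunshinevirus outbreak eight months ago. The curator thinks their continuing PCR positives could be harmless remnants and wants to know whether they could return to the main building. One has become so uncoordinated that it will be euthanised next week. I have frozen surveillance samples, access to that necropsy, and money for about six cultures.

The housing decision turns on infectious shedding, so a falsely reassuring culture would be costly. I am tempted by the sick snake's brain, but in long-standing infection damaged brain usually grows nothing, even in animals that shed live virus.

My first culture for each snake should therefore be an oral-cloacal swab. I'll collect weekly into buffered saline, swab the sick animal several times before euthanasia, and freeze portions. Then I'll rank new and archived swabs by qPCR and take each animal's strongest. After vortexing, clarifying and 0.45 µm filtration, it goes onto viper heart cells with antibacterials and antifungals.

The fourth culture gets homogenised, clarified liver and kidney pooled at necropsy. Brain and lung go for histology. I'll passage weekly, look for syncytia and confirm by supernatant qPCR, with uninfected snakes' samples alongside.

An old swab only proves shedding on its own date, so I'll save two cultures for strong recent swabs or retries. Culture sensitivity is poorly known, and negatives alone won't persuade me to close the room.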